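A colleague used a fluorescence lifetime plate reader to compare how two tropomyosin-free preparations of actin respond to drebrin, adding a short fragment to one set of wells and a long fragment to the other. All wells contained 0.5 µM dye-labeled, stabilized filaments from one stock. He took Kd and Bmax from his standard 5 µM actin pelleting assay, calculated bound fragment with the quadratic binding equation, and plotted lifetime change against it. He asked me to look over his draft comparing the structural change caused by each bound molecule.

The draft's weak point is its horizontal axis. Lifetimes were measured in the wells, but binding was projected across a tenfold dilution of actin. Cosedimentation gives apparent constants that need not carry that far, whichever instrument reads the response.

His quadratic equation properly accounts for ligand depletion. However, it assumes that Kd and Bmax stay fixed, which is the very thing left untested. Should one fragment reach only half its calculated occupancy, its effect per molecule would come out half its true size. The other might follow the calculation, so the errors cannot be trusted to cancel, and more plates would only reproduce them.

I recommended the following revision.

1. Measure binding of both fragments at 0.5 µM actin, with the dye, stabilizer, buffer and temperature of the wells. Spinning 400 µl provides the same actin as 40 µl at 5 µM. This matters more than anything else here.
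2. Include the plate's whole dose range, quantify fragment and actin in each pellet, and use their molar ratio as v. Draw the projected curves over these points to see which claims need rewriting.
3. Replot lifetime τ against measured v. Provided the signal averages linearly over affected and unaffected protomers, fit τ(v) = τsat − (τsat − τ0)(1 − v)^n, where τ0 and τsat describe bare and saturated filaments.
4. State the maximal change and n, the approximate number of protomers affected, individually. Their product gives the effect per molecule at low coverage. Mention cooperativity only if a straight line fits clearly worse.
5. Screen for bundling with turbidity and FRET between separately labeled filaments, alongside a 20 mM MgCl2 positive control. Absent FRET does not exclude loose bundles.

The concern rests on narrow evidence and has no established mechanism, so he should not simply halve the weaker binder's occupancy. Any plateau he observed directly still stands.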